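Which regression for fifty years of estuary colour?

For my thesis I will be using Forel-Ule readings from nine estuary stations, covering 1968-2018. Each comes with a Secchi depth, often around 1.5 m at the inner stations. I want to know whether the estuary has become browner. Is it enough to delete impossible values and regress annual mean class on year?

A quick regression could report a change of method as browning. Some old coastal records lack classes 12-21 for years despite turbid water, with every remaining value looking valid. Crews may seldom have used the Ule set, which holds those classes, or the water may have been greener. The evidence is limited, so check your estuary.

After deleting values outside 1-21, count each year's samples with Secchi depth of 2 m or less, and how many of them scored at least 12. Keep any different programmes separate. If high classes occur all along, a missing set is unlikely and you can fit your regression.

If they are nearly absent through years with many turbid samples, find when they become regular, looking past isolated early ones. Then ask for equipment records. Silence about the kit doesn't show continuity.

Unless those records establish which sets were used, report slopes with and without that entire period. Cutting it could remove real change and doesn't validate the later years, so describe browning across the boundary as unresolved.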